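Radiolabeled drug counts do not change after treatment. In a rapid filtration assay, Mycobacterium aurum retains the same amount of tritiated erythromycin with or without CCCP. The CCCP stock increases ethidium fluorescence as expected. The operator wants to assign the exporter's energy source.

Leave the energy source unassigned. A dose that affects ethidium may miss proton-driven export of another compound, although evidence on how often is scant. Knock down candidates across families and measure counts per unit biomass in live and paraformaldehyde-fixed cells. Check that fixation eliminates the ethidium response to CCCP. Divide depleted by undepleted counts separately for each state. A rise only in live cells suggests efflux, whereas a rise in both suggests increased permeability. Then complement with active and inactive transporter at comparable levels. Only active protein should bring counts down.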